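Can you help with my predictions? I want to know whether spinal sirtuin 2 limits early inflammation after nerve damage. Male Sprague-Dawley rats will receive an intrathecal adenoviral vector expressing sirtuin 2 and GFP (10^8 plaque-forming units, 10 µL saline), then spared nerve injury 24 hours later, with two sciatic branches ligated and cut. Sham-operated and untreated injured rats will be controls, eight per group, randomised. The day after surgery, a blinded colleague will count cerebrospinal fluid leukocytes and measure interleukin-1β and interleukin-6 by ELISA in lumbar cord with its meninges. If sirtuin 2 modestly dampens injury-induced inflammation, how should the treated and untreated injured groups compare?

I'll trace where the measured cells and cytokines come from. The nerve is cut in the thigh, and a day later the lumbar cord should have an early glial response, with some interleukin-1β and interleukin-6, mainly on the injured side. I would expect few leukocytes to enter the cerebrospinal fluid from that distant injury. This modest signal is what sirtuin 2 would modestly reduce.

The treated rats have a second source, however. They receive 10^8 infectious units of adenovirus, plus many more noninfectious particles, directly into that fluid. Meningeal macrophages sense capsids and viral DNA without any need for replication, release these same cytokines, and recruit neutrophils and monocytes. Sampling falls about 48 hours after injection, when the earliest cytokine peak may have passed but meningeal inflammation should persist. The recruited cells go straight into my count, and because the meninges stay on the cord, the most exposed tissue goes into my ELISA. Neither control group receives the vector or the puncture. This contribution only has to exceed a small fraction of the injury response to reverse the comparison, and I think it probably will, especially for leukocytes.

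Where does the sirtuin 2 end up? Intrathecal adenovirus largely transduces meningeal and other surface cells, with limited penetration into the dorsal horn. Expression should be under way by 48 hours, but it begins after innate sensing and may miss many of the cells responding to the injury. That makes it unlikely to cancel the vector's effect.

I therefore expect treated rats to have more cerebrospinal fluid leukocytes, and probably more interleukin-1β and interleukin-6, than untreated injured rats, even if sirtuin 2 is protective. I would add injured rats given a particle-matched GFP-only vector, against which a real benefit should appear as a modest reduction. Saline-injected injured rats and vector-treated shams would size the delivery effects, and I would assay the dorsal cord separately from its meninges.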